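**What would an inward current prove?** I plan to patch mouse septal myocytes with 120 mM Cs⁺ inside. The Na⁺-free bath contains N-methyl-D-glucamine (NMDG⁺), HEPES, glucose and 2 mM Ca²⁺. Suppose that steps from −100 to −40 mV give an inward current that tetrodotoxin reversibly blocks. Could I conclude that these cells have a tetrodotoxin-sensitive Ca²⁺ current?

**Best answer.** Your recipe leans on one plentiful background ingredient, and quantity can make minor properties count. Sorbitol, used just to set osmolarity, slows lymph vessel contractions, possibly through its metabolism.

Here, Cs⁺ seeps outward through Na⁺ channels and remains in the tetrodotoxin subtraction, offsetting Ca²⁺ entry. That undermines claims about size or absence, which is why regional comparisons need impermeant NMDG⁺ inside.

But you are claiming only presence. Cs⁺ leaving the cell cannot create an inward current, and Ca²⁺ is the only permeant cation outside. A net inward signal would mean that Ca²⁺ entry exceeded any efflux. So yes: use your Cs⁺ solution, and if you see that result, report the current as present.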